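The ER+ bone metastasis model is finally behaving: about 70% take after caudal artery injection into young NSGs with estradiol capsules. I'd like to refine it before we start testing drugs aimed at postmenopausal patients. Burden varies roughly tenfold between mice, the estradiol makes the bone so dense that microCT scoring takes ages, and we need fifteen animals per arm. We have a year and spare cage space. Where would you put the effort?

I'd put the effort into getting the estradiol down. A 70% take is workable, but young, estrogen-loaded bone is a poor match for postmenopausal bone, where resorption is high. That difference could change your drug responses as well as slowing your scoring.

1. Obtain retired breeders now, since some lines that need estradiol in young mice metastasize without it in aged ones. Aim for over 12 months at injection, with about 50% extra, as you may lose a third to age.
2. Meanwhile, ovariectomize mice at 12 to 16 weeks and inject three weeks later. Compare no estradiol, roughly a tenth of your dose, and your current dose, with eight to ten each. Allow 16 weeks, since slow growth can resemble failed take.
3. By month five, try the older mice unsupplemented, with and without ovaries, even if take fails in young unsupplemented mice. Bone take is uncertain, so confirm it histologically, and image the whole body, since disease elsewhere could force early endpoints. Mice don't undergo true menopause, so check exposure by uterine weight.
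4. Use the last three months to confirm that lesions retain ER and respond to fulvestrant.

Tenfold variation is common, so I wouldn't spend the year chasing it. Enroll at a set hindlimb signal, randomize by burden, and analyze log flux adjusted for baseline, which may reduce group sizes. Use a fixed region for endpoint microCT.

If take collapses, use the lowest workable dose, supplement during establishment and withdraw before dosing, or use an ESR1 mutant line if your target patients have progressed on aromatase inhibitors.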